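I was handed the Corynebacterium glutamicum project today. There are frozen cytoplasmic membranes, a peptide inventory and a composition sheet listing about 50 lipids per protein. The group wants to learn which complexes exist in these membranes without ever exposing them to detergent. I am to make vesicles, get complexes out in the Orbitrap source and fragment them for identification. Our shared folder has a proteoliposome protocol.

Fifty lipids per protein is the number that matters. That shared protocol serves liposomes with up to twenty times as much lipid, so I probably don't need its strong supercharger. What I do need is protection against aggregation, because these vesicles will be packed with protein and each fragment spectrum takes around 2,000 microscans.

That points to glycerol, which I would normally wash away. It steadies membranes and should supercharge just enough for ejection in the source.

I'll cavitate to get 100–200 nm vesicles, clean them on a 100 kDa filter, and bring them to about 300 μg/mL protein in 500 mM ammonium acetate plus 5% (v/v) glycerol. I'll pull matching 4–5 μm emitters so that droplet size doesn't confuse the charging.

The lipid argument is only plausible, and I can't assume 5% is ideal here. I'll therefore spray a portion without glycerol under identical conditions, count resolved complexes with the collision cell near 5 V, and see whether each signal lasts an entire acquisition.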